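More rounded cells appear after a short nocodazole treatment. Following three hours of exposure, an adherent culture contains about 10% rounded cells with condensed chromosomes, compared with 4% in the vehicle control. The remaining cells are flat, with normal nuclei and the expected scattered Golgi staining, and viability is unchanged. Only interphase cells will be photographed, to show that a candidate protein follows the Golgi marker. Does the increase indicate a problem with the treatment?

No, this is what working nocodazole should do. Without a spindle, cells entering mitosis are held there by the spindle assembly checkpoint, so rounded cells with condensed chromosomes accumulate.

The size of the increase is reasonable too. In a culture cycling about once a day, roughly 4% of cells enter mitosis each hour, so a rise of six percentage points over three hours is unremarkable, particularly as some detach during handling. Unchanged viability, normal nuclei and scattered Golgi staining in the flat cells all support going ahead with the same treatment.

When you take the photographs:

1. Choose flat cells with intact nuclei and uncondensed chromatin, using the DNA and Golgi channels before looking at the candidate. This also excludes prophase cells, which can still be flat.
2. Take matched vehicle images, so you can show the candidate following the marker from the ribbon into the scattered mini-stacks.
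3. Acquire channels sequentially and check single-stained controls, since bleed-through can mimic colocalisation.

A small, consistent offset between the two signals within each punctum is fine, because the proteins may occupy different cisternae. Rounded cells that wash off during fixation won't affect your conclusion, and the methods need only state that mitotic cells were excluded.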